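A forest score of 40 on a consensus land cover map is easily misread as 40% forest. It may instead mean that the source maps disagree. Species recorded in badly classified places can therefore seem to avoid habitats that they actually use.

Likewise, the percentage of glowing cells after DNA delivery depends on the reporter's brightness, probably because dim cells vanish into background. A brighter reporter can pass for better delivery. Each index responds to an incidental quantity that differs between groups.

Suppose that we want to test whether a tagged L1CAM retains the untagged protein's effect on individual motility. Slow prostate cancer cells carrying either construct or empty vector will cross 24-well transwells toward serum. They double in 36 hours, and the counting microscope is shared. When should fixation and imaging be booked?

The timetable determines how far an incidental quantity enters this index too. Cell-cell adhesion stands where map agreement and brightness stood. Given crowding and time, L1CAM cells probably bind together above the membrane and are undercounted. A tag that merely weakened adhesion might then appear to improve movement.

Because dense, long assays can reverse L1CAM's apparent effect, at least in one line, book a pilot first. Seed all three lines at 2 × 10⁴ per insert, with 2 × 10⁵ in parallel, and fix at 4, 8 and 16 hours. Schedule the experiment for the first time giving countable migration while sparse cells remain mostly single. Reserve enough microscope time to count whole membranes, and compare the constructs within each density.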